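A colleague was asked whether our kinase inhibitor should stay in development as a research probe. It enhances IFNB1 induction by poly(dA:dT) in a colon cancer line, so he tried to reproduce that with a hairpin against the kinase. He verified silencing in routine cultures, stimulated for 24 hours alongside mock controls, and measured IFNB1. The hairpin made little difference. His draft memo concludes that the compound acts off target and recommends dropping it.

The recommendation is premature, because it assumes that the kinase was still depleted during the response. Transfected DNA can restore a hairpin-silenced mRNA within a day. The inhibitor would keep working in that event, so the two approaches could disagree even if the compound were perfectly selective. Stable kinase expression in stimulated control cells would offer no reassurance, since recovery can be confined to the knockdown line.

He should return to the harvested RNA and measure the kinase in all four groups. With ΔCq defined as kinase Cq minus reference Cq, the share remaining is 2^−(ΔCq_knockdown − ΔCq_control), calculated once for mock and once for stimulated samples. A move toward 1 makes the hairpin result inconclusive. He should also blot stimulated cells, as support for this behavior is sparse and does not establish protein recovery.

If the transcript returns, he should test the compound in knockout and parental cells. Enhancement that persists without the kinase indicates off-target activity. If knockout raises induction and the compound adds nothing at an unsaturated DNA dose, the evidence favors keeping the probe.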